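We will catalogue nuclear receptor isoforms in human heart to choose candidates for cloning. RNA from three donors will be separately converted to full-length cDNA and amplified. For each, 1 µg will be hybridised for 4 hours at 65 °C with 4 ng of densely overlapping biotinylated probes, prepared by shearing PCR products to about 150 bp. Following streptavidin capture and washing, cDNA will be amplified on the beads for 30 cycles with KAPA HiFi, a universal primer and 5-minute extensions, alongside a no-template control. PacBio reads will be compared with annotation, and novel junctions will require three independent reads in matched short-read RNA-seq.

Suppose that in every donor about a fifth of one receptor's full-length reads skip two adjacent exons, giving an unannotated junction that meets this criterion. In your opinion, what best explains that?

The best explanation is a real, unannotated splice isoform that skips both exons in human heart.

Leftover probe fragments could in principle prime on cDNAs during the 30 PCR cycles and create chimeras. However, these would not be expected to join the same two exon boundaries in a fifth of reads from every donor. More decisively, the junction also appears in matched short-read RNA-seq, which never encountered the probes or the on-bead PCR. Capture and amplification may shift the proportion, so a fifth is only an approximate abundance. The isoform is a sound cloning candidate, and its sequence will show whether the skip preserves the reading frame.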